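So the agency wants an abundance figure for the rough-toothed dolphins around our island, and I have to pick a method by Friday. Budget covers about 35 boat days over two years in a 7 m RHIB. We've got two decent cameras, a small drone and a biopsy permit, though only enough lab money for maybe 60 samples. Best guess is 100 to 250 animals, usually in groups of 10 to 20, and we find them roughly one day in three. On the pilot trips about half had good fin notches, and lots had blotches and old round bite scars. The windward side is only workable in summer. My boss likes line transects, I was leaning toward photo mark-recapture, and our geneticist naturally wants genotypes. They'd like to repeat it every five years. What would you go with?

I'd go with photo mark-recapture. Your 35 days should yield about 12 encounters, far short of the 60 to 80 sightings usually wanted for line transects. Sixty genotypes would probably give fewer recaptures than photographs, which should provide 60 to 80 identifications of notched animals, including repeats. A CV of 20 to 30% is plausible, or worse if the same animals stay together.

Run two compact summer seasons of 17 or 18 days, covering both coasts so that you don't miss windward animals. Use both cameras at 1/1600 s or faster, and photograph every dolphin, marked or not, including its flanks. Grade photo quality separately from distinctiveness. Base the estimate on notched fins, with blotches and bite scars confirming matches.

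Start with a two-sample Chapman estimate between summers, and compare models allowing unequal catchability if the data support them. Divide by the proportion of animals that are marked, measured from good photographs, and carry that uncertainty into the interval. The result describes the dolphins using the island over that period, including visitors.

Spend the biopsies on photographed individuals, for sex, checks on matching and, if reference samples exist, whether this is a separate population. Use the drone to check group sizes and count calves. Genotypes would be the better main method if marks proved unreliable, and transects would suit a ship survey of a much larger area.

Before Friday, simulate the design with 100, 175 and 250 animals moving in groups, so you can show your boss the likely precision. Warn the agency that surveys five years apart will reveal only large changes, and ask for a few photo days in the intervening years to keep track of changing fins.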